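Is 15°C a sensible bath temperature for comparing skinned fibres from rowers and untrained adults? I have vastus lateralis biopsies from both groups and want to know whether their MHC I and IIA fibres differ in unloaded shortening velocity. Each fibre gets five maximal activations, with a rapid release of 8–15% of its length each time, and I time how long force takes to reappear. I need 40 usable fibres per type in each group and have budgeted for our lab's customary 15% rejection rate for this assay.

Yes, keep both the temperature and your allowance. Cooling out of concern for fast fibres can be needless when the measurement uses oscillations of around 0.05% of fibre length. In that setting, healthy human I and IIA fibres with glutaraldehyde-fixed ends and an initial activation at 15°C usually withstand about three minutes at 37°C.

Your releases are 8–15%, however. These are slack tests, with repeated movements over a hundred times larger, so you cannot assume the same survival. The conventional 15°C helps keep fibres stable and makes slack times easier to resolve, and your lab's experience with this assay is the right guide to losses.

Plot release distance against slack time, take the slope, and divide by fibre length. Apply your normal force and striation criteria equally to both groups. Plan on 40/0.85, rounded up to 48 fibres per type per group. If you type afterwards, divide by the scarcer type's share to get each group's total. State in your report that the comparison was made at 15°C.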